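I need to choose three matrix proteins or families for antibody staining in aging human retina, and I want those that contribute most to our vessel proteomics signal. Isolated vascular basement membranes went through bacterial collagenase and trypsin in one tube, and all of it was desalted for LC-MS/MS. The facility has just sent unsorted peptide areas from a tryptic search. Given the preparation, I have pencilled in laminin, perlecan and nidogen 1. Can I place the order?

Add up the collagen IV chains before ordering, because that family will probably displace nidogen 1. It is natural to write collagen off after collagenase, as the helical fragments escape a tryptic search. However, your preparation retained the resistant NC1 domains, which are the likely, though unproven, source of a strong collagen signal. Expect something like 15 to 20% of matrix area, several times the share of nidogen 1.

To make the shortlist, sum peptide areas by protein and remove cellular contaminants. Compute 100 × protein area / total matrix area, then combine the collagen IV chains and, separately, the laminin chains. Rank all the entries, including tubulointerstitial nephritis antigen, which can rival perlecan. Collagen IV should be high, though laminin may lead.

Before trusting the ranking, see whether collagen IV α1 is roughly double α2 and whether laminin α5, β2 and γ1 are broadly alike. Should collagen IV come out low, ask whether any residue remained after digestion and inspect its NC1 peptides.

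The expected shares have a narrow evidence base, so let your own checked ranking decide the purchase.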